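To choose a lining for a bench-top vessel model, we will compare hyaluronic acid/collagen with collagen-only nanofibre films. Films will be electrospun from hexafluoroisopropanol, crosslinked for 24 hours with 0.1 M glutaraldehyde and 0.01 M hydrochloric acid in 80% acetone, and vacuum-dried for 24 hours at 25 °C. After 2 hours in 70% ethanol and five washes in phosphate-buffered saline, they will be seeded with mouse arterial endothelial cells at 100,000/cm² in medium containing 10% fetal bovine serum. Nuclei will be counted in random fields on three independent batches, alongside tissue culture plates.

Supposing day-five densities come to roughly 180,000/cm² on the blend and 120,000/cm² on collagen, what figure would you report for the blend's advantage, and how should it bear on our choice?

The collagen films would finish only 20% above the seeding density, so it is worth asking whether something is holding the cells back. Hexafluoroisopropanol, acetone and glutaraldehyde are all toxic, and uneven carry-over could pass for a benefit of hyaluronic acid. However, thin, porous films give small molecules a very short way out. A day in aqueous acetone, a day under vacuum, two hours in ethanol and five washes should leave little solvent or free glutaraldehyde.

Bound aldehyde groups are more persistent, and you have no quenching step, but amines in the medium and serum should cap many of them. To create the whole difference, residues would have to cost the collagen films a third of their cells relative to the blend, despite identical processing of two collagen-based materials. Some shared early inhibition is plausible, but a selective effect that large is unlikely. Both densities are also high for endothelium, so modest net growth fits cells approaching confluence better than it fits poisoning. Your tissue culture plates will provide a useful benchmark for that.

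The other risk is reading the count as a proliferation rate. Day-five density combines attachment, division, survival and packing, so it cannot tell you which of these improved. That matters little when the purpose is to choose the film that supports a well-populated lining.

I would report a 1.5-fold day-five density on the blend, or 50% more cells, an extra 60,000/cm², with the interval calculated across your three batches. I would not quote the fourfold ratio of net gains, since it assumes that every seeded cell attached. The result favours the hyaluronic acid/collagen blend, and I would take it forward as the lining, confirming that the monolayer stays continuous under your working flow when you assemble the model.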